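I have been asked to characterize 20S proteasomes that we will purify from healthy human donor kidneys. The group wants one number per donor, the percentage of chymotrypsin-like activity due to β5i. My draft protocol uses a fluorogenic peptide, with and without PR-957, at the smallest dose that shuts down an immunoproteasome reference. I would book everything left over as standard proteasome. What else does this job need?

Healthy kidney is what catches my eye, since intermediates can make up 30–50% of its proteasomes. One of them, β1–β2–β5i, takes more PR-957 to block fully in purified form than my reference does. I might therefore be booking some of its activity as standard. I need dose curves with my peptide on that intermediate, immunoproteasome and standard proteasome. If my draft dose already silences the intermediate, I will keep it. Otherwise, I will try going higher, stopping before standard β5 begins to lose activity.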